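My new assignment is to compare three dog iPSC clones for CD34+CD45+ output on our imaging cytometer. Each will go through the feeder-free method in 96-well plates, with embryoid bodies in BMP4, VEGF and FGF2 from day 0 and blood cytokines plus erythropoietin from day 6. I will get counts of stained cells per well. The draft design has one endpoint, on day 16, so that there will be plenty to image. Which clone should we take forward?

A quick day 16 ranking could call a good clone a failure, or simply rank background staining. Where this method's timing is known, CD34+CD45+ cells are largely confined to days 6–7, with none detectable by day 9. The round cells that pile up until day 18 become almost all erythroid. Counting by camera changes none of that.

I will make day 7 my main endpoint and get the numbers I need from additional wells. I cannot assume that all three clones share a window apparently drawn from one line, so each also gets replicate wells on days 5, 6, 8, 9 and 16. I will combine floating and dissociated attached cells, stain with canine-reactive antibodies and a viability dye, set thresholds with isotype controls, and image them as single cells.

Clones can really differ in output, but if one never rises above background, I will check staining and CD34 induction before rejecting it. I will compare viable double-positive cells per well at each clone's own peak and take forward the best producer.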